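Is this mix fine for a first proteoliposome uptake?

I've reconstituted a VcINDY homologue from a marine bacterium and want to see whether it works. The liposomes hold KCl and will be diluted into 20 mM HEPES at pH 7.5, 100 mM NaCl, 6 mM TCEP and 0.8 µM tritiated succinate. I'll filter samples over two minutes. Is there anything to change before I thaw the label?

Best answer: Leave out the TCEP, or swap it for 5 mM β-mercaptoethanol. With your recipe, perfectly good protein could give blank-level counts. TCEP looks too big for a succinate site, but its three carboxylates sit on flexible arms, and it outnumbers your substrate 7,500-fold. Assume that such lookalikes inhibit until you know otherwise.

If you need TCEP, start at 0.5 mM or less. That limit comes from a single protein, so confirm that your initial rate matches a TCEP-free sample with identical final pH, sodium and potassium. Include empty liposomes.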